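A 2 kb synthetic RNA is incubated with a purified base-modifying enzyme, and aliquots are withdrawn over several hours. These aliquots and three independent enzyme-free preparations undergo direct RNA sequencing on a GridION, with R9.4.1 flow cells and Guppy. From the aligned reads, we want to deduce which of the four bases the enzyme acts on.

The pore senses roughly five nucleotides together, so a modification can disturb neighboring calls. Uridine calls are the most fragile and plausibly fail first. That mechanism is untested, but pooled mismatches can rise most at U even when C is modified. Since the increase itself lands there, subtracting pooled baselines fails.

Therefore, keep positions separate. At each, compute mismatches / (matches + mismatches) and subtract that position's enzyme-free mean. Rank the differences. The likely target is the base enriched in the highest 5% relative to both the lowest 5% and the whole RNA. Confirm with known standards.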